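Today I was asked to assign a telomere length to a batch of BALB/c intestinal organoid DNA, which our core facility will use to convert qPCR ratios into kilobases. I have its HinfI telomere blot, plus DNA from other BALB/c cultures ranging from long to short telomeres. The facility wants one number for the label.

Labeling it with mean fragment length would inflate every conversion. Mouse HinfI fragments include roughly 10 kb of subtelomere, so short tracts can look as long as human ones. That estimate comes from C57BL/6, so I need my own.

I will run the BALB/c digests on one gel, equally loaded by fluorometry, and fit mean length M against total telomeric signal I as M = S + kI. If the fit is linear, its zero-signal intercept S estimates the subtelomere. The label gets M − S, with its uncertainty.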